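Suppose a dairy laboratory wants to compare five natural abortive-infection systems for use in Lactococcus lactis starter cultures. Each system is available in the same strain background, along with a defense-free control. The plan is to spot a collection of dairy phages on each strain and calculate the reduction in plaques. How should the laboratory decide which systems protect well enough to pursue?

Begin with what each number records. A plaque count records how many particles produce a visible clearing. For equal phage inputs, protection on plates is therefore

P = plaque titer on the control / plaque titer on the defended strain.

A liquid infection records how much phage is made in a set time. Multiplication is M = final titer / input titer, and protection in liquid is

L = M in the control / M in the defended strain.

Nothing in these definitions forces P to equal L. For one abortive-infection protein, BstA, induced in laboratory enteric bacteria, liquid protection often exceeds what spot assays show. Whether lactococcal systems behave that way is an open question, as is whether the gap survives replicated plaque counting from matched cultures. It follows that the laboratory should compare P and L on a small scale before relying on plates or doubling its work.

1. Pick three system-phage pairs from the plates, one with no inhibition, one with weak inhibition and one with strong inhibition. These span the calls the screen will make.
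2. Grow three independent cultures per pair, with controls, and check that the defense alone does not slow growth. Divide every culture between plaque counts and liquid infection, so that culture differences cannot pass for assay differences.
3. Use the host's usual conditions, such as glucose M17 with calcium at 30°C. A final 100–1000 PFU/mL is a starting dose worth trying.
4. Sample at 2 and 4 hours, remove the cells, and titer on the susceptible control strain. Alter dose or timing if control phage scarcely multiplies or has stopped increasing.
5. Calculate P and L for each culture, and compare their difference with the scatter among replicates.

If L clearly exceeds P for even one pair, test all five systems both ways and label each result by assay. If it does not, screen on plates and reserve liquid tests for the weak or negative calls that would eliminate a candidate.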